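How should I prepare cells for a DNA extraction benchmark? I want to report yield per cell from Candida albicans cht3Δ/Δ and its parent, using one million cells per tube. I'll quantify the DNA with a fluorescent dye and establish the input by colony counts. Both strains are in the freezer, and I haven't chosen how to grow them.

Best answer. Your benchmark assumes that each thing counted contains one unit. If units come bundled, the number drops and the apparent content of each rises. At hyperexcitable fly synapses, for instance, signals attributed to one transmitter vesicle are too big, probably because several discharge at once.

Your bundle would be a chain of cells that, lacking Cht3 chitinase, never parted. It makes one colony but contributes every cell's DNA, so you could wrongly conclude that the mutant extracts better.

You can avoid this through growth conditions. The mutant forms chains in YPD broth at 30°C and 37°C, whereas none are evident on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) at 30°C. Streak both strains on it for 24 hours, restreak for 14 hours, and collect directly into PBS without a broth subculture. Look over a few hundred particles of each to confirm mostly singles and budding pairs, then plate and extract from those same suspensions.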